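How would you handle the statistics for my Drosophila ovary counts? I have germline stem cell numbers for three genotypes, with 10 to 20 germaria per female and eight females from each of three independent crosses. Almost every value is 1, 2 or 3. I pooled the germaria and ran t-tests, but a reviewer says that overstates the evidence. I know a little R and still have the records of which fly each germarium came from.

The reviewer is right, because germaria from one female, and females from one cross, aren't independent. I'd reanalyze with a mixed model, which your records allow without any new dissections.

Make one row per germarium, with genotype, cross and female, giving every cross and female a unique ID. Since the values are nearly all 1, 2 or 3, treat them as ordered categories, merging rare extremes into the end categories. With the ordinal package, convert the count to an ordered factor and fit clmm(gsc ~ genotype + (1|cross) + (1|female), data = d). Then use emmeans for your planned comparisons, with adjusted p-values. If the crosses were run as three batches, each containing all genotypes, add batch as a fixed effect. Avoid a Poisson model, since your counts vary much less than it assumes.

With only three crosses per genotype, that model's p-values can be optimistic, so check it against a simple analysis. Average the germaria within each female, then the females within each cross, and run an ANOVA on the nine cross means, again including batch if it applies. Averages behave well even though the raw values are discrete. This is also a perfectly defensible main analysis if the model won't converge or you prefer something easy to explain. If the two disagree, trust the more cautious one and consider adding crosses, which will help more than extra germaria.

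Should your real question be stem cell loss, a good alternative is to score each germarium as having fewer than two or not, and use a binomial glmer in lme4 with the same random effects. Choose the main analysis before looking at the p-values.

For the figure, plot each female's mean, colored by cross, with the cross means overlaid. Report the differences with confidence intervals and the numbers of germaria, females and crosses. Expect larger p-values, but an effect that appears in all three replicates will still be persuasive.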